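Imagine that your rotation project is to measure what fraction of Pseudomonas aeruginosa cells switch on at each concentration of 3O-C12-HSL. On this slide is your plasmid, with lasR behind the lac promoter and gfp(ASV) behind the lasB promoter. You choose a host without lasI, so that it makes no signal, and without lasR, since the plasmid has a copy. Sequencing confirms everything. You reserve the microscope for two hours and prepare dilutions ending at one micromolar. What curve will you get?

You may get a flat line. A correct sequence does not guarantee expression, and in this bacterium that cassette can deliver no detectable receptor activity. So keep chromosomal lasR and delete only lasI. To justify the double deletion, put the reporter in both hosts and show that each responds to one micromolar, against solvent, over about six hours.

Now extend your booking. Despite its degradation tag, this GFP can have a half-life of some six hours. It takes hours to level off and longer to disappear. Put induced cells in buffer with no food or signal, fit F(t) = A·exp(−kt) + background, and calculate ln(2)/k. For induction, watch at least six hours, because low doses show up last.

Then widen your dilutions, since one micromolar need not saturate. Cover one nanomolar to at least ten micromolar in log steps, find the plateau, and concentrate on the midpoint. Record growth and intensity too, because cells can keep brightening after all are ON.

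Laboratories disagree on these behaviors, so test them in your own strain.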